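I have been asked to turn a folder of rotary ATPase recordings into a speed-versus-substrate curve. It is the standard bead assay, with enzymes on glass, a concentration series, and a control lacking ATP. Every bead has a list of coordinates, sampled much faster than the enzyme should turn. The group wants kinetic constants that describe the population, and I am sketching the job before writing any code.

“Population” is the word I have to respect. If I keep only obvious orbits, I may be describing a slow minority. Vmax could sag by around a fifth while Km and the curve seem fine, though that size is not established across setups. Unwrapping angles for everything will not help, as noisy passes through the middle cost turns.

My code should therefore make both decisions, acceptance and speed, in frequency space. After removing paired beads and tracking jumps, it will transform x + iy and separate forward power F from backward power R. It will calculate sum(F − R)/sum(F + R) between the drift cutoff and half the frame rate, then locate the speed with a Gaussian fit to F − R over the longest spinning segment.

I will try minimum scores of 0.15 for the record and 0.2 for the segment, with at least 80% of the difference area in the Gaussian, and get stricter until the control yields almost nothing. Blobs that pass go into the averages. Comparing their spectral speeds with those of the tidy orbits will show me how much picking by eye would have mattered.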